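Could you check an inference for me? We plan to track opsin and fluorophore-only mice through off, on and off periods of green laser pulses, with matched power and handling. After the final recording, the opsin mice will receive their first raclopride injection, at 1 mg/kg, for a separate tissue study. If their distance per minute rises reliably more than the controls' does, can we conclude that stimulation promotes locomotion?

Seeing a drug in only one group made me check your timing. A stimulus that is harmless in an untroubled animal can have effects once its state changes. Under raclopride, even opsin-free mice can move more during laser delivery, possibly because the flashes rouse them, and undrugged controls would then make stimulation look more effective than it is.

For that to happen, though, the drug must be acting while the light is on. Yours arrives after all the behaviour has been recorded, so both groups meet the laser drug-free and your controls are the right ones.

So yes, that result would support your conclusion for undrugged mice. Calculate light-on minus baseline distance per minute, and report the difference between groups with its confidence interval.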